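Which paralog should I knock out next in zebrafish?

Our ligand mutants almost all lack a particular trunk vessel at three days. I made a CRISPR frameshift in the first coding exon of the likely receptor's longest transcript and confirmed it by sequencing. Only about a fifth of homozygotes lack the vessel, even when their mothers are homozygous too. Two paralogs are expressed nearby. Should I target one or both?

Best answer: Neither yet. Your frameshift may spare a shorter isoform that builds most vessels, and enhancement of a partial allele wouldn't establish redundancy. Blot embryos during vessel growth with an antibody that recognizes the shorter products. Unless that settles it, delete the coding region and verify protein loss. Then score deletion, frameshift, ligand null and wild-type embryos together for penetrance and severity, confirming with a second null. If the deletion matches the ligand mutant, your gap is explained. If it stays milder, target the paralogs in that background.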